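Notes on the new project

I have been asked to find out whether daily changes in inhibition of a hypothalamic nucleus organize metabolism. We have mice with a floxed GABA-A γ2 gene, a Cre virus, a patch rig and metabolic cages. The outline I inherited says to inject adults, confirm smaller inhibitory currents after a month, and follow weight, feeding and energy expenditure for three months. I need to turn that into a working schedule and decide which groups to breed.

The outline assumes that neurons validated at one month are still there at three. Sustained disinhibition can kill them by weeks eight to twelve, so I could end up studying a lesion. Healthy developmental knockouts would not reassure me, since they may compensate.

First, I will write down what destroying this nucleus does. For the paraventricular hypothalamus, I would expect obesity and flattened rhythms, although acute activation suppresses feeding.

Second, and most important, I need spare animals for histology at about four, eight and twelve weeks. I will stain for cleaved caspase-3 and count neurons independently of the viral reporter, because my electrode finds only survivors. Wild types given Cre will reveal vector toxicity.

Third, I will start metabolic measurements early and compare the onset of each change with the onset of degeneration. Once cells are dying, I cannot assign the phenotype specifically to signaling.

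Fourth, the rhythm question needs a replacement group. I will breed the floxed allele together with a Rosa26 lox-stop-lox γ2 copy, so that Cre swaps cycling expression for constant expression. The injection must be in adults, because replacement during development can hide the effect.

Fifth, I must validate that swap. Protein should be near normal and constant across four times of day. Inhibitory currents should persist without a day–night difference, and the neurons should survive through my last measurement.

Sixth, to separate responsiveness from average activity, I will clamp separate groups low with Kir2.1 and high with NaChBac, checking survival in each. I will compare c-Fos after fasting and after two hours of refeeding. If both clamps abolish that response and give the same phenotype, lost responsiveness is the likely explanation.

Chronic excitation does not always kill. The evidence for degeneration is largely qualitative, covers one subunit in one nucleus, and only implies excitotoxicity, so my own time course has to decide.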